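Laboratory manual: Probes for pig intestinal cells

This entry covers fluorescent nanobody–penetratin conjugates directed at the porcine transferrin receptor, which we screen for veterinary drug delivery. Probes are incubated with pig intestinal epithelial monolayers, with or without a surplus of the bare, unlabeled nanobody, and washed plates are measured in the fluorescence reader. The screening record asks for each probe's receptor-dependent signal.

1. Seed receptor-knockout monolayers beside normal ones, and treat both identically, with and without surplus nanobody. The surplus may lower probe binding even where no receptor exists.
2. Work out how much fluorescence each line loses per matched cell amount. Never record the normal line's loss as a minimum, since it may include displaced background.
3. Record the normal loss minus the knockout loss, which discounts that background.
4. Confirm that the remaining signals roughly agree, because this adjustment lacks formal validation. Otherwise, titrate the competitor on both lines and mark the entry approximate.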